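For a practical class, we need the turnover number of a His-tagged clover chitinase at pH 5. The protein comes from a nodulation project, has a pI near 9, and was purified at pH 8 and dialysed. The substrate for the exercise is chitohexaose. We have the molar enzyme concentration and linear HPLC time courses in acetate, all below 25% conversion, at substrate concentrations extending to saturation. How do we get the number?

At steady state, the fraction of enzyme carrying substrate is [S]/(Km + [S]). Each occupied enzyme turns over at kcat, so each time course has slope v = kcat[E][S]/(Km + [S]).

Such preparations can mislead when oligomer activity is used to vouch for a negative Nod factor result, which warrants fresh, glycerol-treated enzyme assayed at neutral pH. Here chitohexaose is itself the substrate of interest, and its hydrolysis is measured directly. Use the existing slopes, fit them against [S] to obtain the plateau Vmax, and report kcat = Vmax/[E] for chitohexaose at pH 5.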